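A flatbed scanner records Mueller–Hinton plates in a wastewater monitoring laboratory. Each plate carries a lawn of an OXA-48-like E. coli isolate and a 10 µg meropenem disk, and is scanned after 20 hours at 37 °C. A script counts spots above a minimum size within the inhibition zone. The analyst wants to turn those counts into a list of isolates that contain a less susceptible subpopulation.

Start with one surviving cell. After a lag L, it doubles every d hours, reaching roughly N = 2^((t − L)/d) cells at time t. If detection requires V cells, its colony first registers at

T = L + d × log₂(V).

Taking V as about a million gives T ≈ L + 20d. Each extra half hour per doubling under drug stress therefore delays detection by ten hours. A hypothetical survivor with L = 4 and d = 1.5 appears at hour 34.

It follows that zero at 20 hours means "undetermined". Reincubate that plate, rescan at 40 hours in total and compare the images. Score same-species colonies in either scan as positive, and reserve "screen-negative" for zones still empty at the second. Use only standard-time diameters for susceptibility.

Waiting also allows drug decay, so keep a susceptible control equally long and repeat if its zone shows growth. An accompanying meropenem–avibactam zone that stays empty suggests the colonies depend on an avibactam-sensitive enzyme.

This reasoning does not establish 40 hours as optimal, and direct evidence is sparse. Verify calls by population analysis profiling.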